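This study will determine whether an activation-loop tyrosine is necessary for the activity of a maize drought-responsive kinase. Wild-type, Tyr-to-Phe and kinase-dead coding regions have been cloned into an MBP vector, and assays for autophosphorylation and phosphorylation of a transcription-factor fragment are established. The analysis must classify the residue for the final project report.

The customary analysis would compare replicate MBP assays. However, a mutant can be active with MBP and nearly inactive with GST while wild type works with both, which replication cannot reveal. We will therefore prepare all three proteins with each tag and also assay them after tag removal. Using linear rates at equal molarity, we will calculate (mutant − dead)/(wild type − dead) per format. Consistently negligible activity will mean required in vitro, and consistently retained activity will mean tolerated. Disagreement exceeding variation between preparations will be reported as construct-dependent.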